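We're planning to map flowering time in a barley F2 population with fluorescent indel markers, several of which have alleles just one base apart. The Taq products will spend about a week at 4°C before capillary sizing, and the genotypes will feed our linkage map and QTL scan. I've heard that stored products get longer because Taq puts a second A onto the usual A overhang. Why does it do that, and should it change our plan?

Continued Taq activity does lengthen stored products, but the second A is less certain than you've heard. An extra untemplated base on an already tailed fragment is the leading interpretation. Late completion of normal A-tailing would also give a one-base step.

The behavior itself is clear in the Y43CS Y-STR kit. A peak about one base longer grows even at 4°C, and within days at room temperature it displaces susceptible alleles. Should your markers follow suit, short-allele homozygotes could be scored as heterozygotes, creating false recombinants that stretch the map and blur the QTL.

Right after cycling, freeze the plates at −20°C, bring them to about 3 mM EDTA, or add three volumes of formamide. Avoid extra Taq or a longer final extension, as both increase the peak. Also size products from both parents immediately, then rerun untreated and stabilized aliquots after your longest, warmest expected wait. Refrigeration is acceptable if neither changes at any marker.

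Start the population now, freeze each plate as it finishes, and build the map from those genotypes.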